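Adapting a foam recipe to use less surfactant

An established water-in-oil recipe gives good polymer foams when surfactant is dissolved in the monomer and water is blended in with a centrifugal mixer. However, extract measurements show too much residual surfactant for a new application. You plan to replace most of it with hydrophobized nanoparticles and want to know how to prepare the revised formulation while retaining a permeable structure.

Change both the order and the mixing. Disperse the particles in surfactant-free monomer, then shake in two of three water portions. Add the surfactant, diluted with an equal mass of monomer, immediately before shaking in the third. Your centrifugal mixer may no longer emulsify the batch. Surfactant present from the outset can destabilize it, while a small dose after the water can leave isolated pores. This approach has not worked uniformly across labs, so try each addition point with the dose fixed and check broken foams for windows under an electron microscope.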